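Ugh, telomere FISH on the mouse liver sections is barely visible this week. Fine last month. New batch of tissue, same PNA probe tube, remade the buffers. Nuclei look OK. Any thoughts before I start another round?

My first bet is that the new tissue was fixed longer, with the buffers a close second. Both can leave nuclei looking normal.

- Heavier fixation blocks probe access. Ask how this batch was handled. For paraffin sections, try 10 and 20 minutes in citrate, pH 6, at 95 °C, or run your usual pepsin step for one and two times its normal length.
- A buffer error could prevent binding or strip the probe. Typical hybridisation mix contains 70% formamide, 10 mM Tris at pH 7.2 and 0.5% blocking reagent. Use fresh deionised formamide and check the pH and salt, since extra salt lets the DNA reanneal.
- Denaturation may be running cool. Check that the slide surface reaches 80 to 85 °C for three to five minutes.
- The PNA may have aggregated. Warm an aliquot to 60 °C for five minutes and mix before diluting.

Before a full round, run old and new tissue with both your current buffers and borrowed or freshly made ones, using last month's imaging settings. If only new tissue fails, adjust pretreatment. If failure follows the buffers, replace them. If all four are dim despite a verified hotplate, check the microscope with an old bright slide, then replace the probe.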